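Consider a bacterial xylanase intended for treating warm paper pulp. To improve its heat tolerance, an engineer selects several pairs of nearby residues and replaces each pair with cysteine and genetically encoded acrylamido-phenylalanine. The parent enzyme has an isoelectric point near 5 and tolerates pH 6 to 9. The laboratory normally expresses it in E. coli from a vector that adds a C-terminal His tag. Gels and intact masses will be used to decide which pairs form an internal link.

The most consequential choice is made during cloning: leave the tag out of the gene. Although nickel purification conveniently rejects amber-truncated chains, tagged proteins bearing this electrophile can emerge as dimers and oligomers, making a sound pair appear unsuitable.

Select an ion exchanger from the protein's charge and stability. For this acidic enzyme, anion exchange near pH 7 is a reasonable starting point. Load in low salt, elute with a salt gradient, and pool only full-length fractions. Concentrate the pool and hold it overnight at about pH 8.5 to promote closure, then return it to neutral buffer.

Only now should the pairs be scored. On SDS-PAGE, a long-range staple generally runs ahead of the parent. Because acrylamide stapling is mass-neutral, expose a sample to iodoacetamide, which adds 57 Da per unreacted cysteine, and allow for any native cysteines. Test thermal stability and xylan hydrolysis separately.

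This precaution derives from limited experience with myoglobin, and its mechanism is unresolved. If the xylanase proves difficult to isolate untagged, prepare one variant both ways and compare the monomer fractions.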